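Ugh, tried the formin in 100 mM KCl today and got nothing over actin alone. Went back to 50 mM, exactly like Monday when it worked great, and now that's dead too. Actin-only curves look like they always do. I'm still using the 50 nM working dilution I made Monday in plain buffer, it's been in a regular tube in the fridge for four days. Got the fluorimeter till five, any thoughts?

Your working dilution has probably died. At 50 nM without carrier, formin readily sticks to the tube or loses activity over four days, so today's 100 mM result doesn't tell you about salt yet.

- Thaw a fresh stock aliquot and dilute just before use in a low-binding tube, using cold storage buffer with 0.2 to 0.5 mg/mL BSA and 1 mM DTT.
- Repeat Monday's 50 mM condition, with matching buffer and BSA in the actin control.
- If activity returns, run 100 mM with its own actin control, then finish with another 50 mM run to check that the dilution held up.
- If it doesn't, try another aliquot at five times the concentration to check for a weakened stock.

From now on, make the dilution fresh each day.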